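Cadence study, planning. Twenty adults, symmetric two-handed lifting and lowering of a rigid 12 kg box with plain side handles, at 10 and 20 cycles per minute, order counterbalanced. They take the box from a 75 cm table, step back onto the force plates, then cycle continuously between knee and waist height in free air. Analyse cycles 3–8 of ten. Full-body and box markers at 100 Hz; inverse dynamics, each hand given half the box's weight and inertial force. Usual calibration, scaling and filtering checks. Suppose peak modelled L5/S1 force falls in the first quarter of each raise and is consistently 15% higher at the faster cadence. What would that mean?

First I want to know whether that size of effect is mechanically sensible. Knee to waist is about half a metre. With roughly sinusoidal motion, peak box acceleration would be about 0.3 metres per second squared at the slow cadence and 1.1 at the fast one, adding around 8% to the load at the hands. My participants must also accelerate their trunks, and real reversals can be sharper than a sinusoid, so 15% is believable. The timing fits too, since upward acceleration coincides with deep flexion and a long moment arm early in the raise.

Could my hand forces be wrong at precisely that moment? They would be if the box were resting on something, because its motion would not reveal how the support and hands shared the weight. But it reverses in free air, and the table pickup and backward step are over before cycles 3–8. The hands are its only support, so mass and measured acceleration determine their total force. Splitting that equally is reasonable for a rigid box lifted symmetrically, and small left–right differences largely cancel in the sagittal moment at L5/S1.

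I also wonder about signal processing, as accelerations come from differentiated markers. These cycles run at only a sixth and a third of a hertz, far below ordinary filter cutoffs and comfortably sampled at 100 Hz, so my usual checks cover it. Fatigue is unlikely to manufacture the difference over ten cycles with order counterbalanced. People may bend differently when hurried, but the markers capture that, and it belongs to the effect of cadence that I am trying to measure.

So I would take the result at face value: in this continuous task, doubling cadence raises peak modelled L5/S1 force by about 15%, most likely through greater acceleration of the box and upper body while flexed. I am quite confident in that within-person comparison, which depends less on model assumptions than the absolute forces do. I will run the study as planned.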